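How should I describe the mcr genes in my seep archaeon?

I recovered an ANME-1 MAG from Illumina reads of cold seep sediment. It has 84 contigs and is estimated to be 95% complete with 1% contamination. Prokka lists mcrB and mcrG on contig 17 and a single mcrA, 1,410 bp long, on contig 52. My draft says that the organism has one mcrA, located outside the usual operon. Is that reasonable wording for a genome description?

First extract the raw DNA from mcrG to the end of contig 17 and search it in all six frames against a full-length ANME-1 McrA, for example with blastx. If the stretch is very short, use nucleotide alignment. You are looking for the beginning of another mcrA, which a search of Prokka's proteins would miss if it was never called.

Your gene is about 300 bp shorter than the usual 1.7 kb. Some ANME-1 have such a truncated copy in addition to a full one beside mcrBG. Their similarity plausibly breaks the assembly inside the operon copy, and the gene caller can skip the remnant. Two loci then appear as one relocated gene.

After that search, do the following.

1. Measure how far each mcr gene lies from its contig ends. If the short mcrA has flanking DNA on both sides, no contig boundary shortened it.
2. Look at its neighbors. XerC/XerD-type tyrosine integrases typically flank the extra copy, sometimes with COG4090 genes.
3. Align the short gene and any remnant to a full-length reference. Pieces of one gene should be complementary, apart from assembler overlap. Shared positions with different neighbors indicate two loci.
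4. Check the assembly graph and reads spanning each junction. Similar coverage and ANME-1 affiliation of both contigs argue against misbinning. PCR or long reads can confirm the layout.

If you find both the remnant and the integrases, write "a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA." If the short gene runs off its contig and complements the remnant, one split gene remains plausible. If too little DNA follows mcrG to search, call copy number unresolved, whatever the completeness score.

This arrangement is known only from a few MAGs. The short copy's function is unknown, and its presence does not show impaired methane oxidation.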